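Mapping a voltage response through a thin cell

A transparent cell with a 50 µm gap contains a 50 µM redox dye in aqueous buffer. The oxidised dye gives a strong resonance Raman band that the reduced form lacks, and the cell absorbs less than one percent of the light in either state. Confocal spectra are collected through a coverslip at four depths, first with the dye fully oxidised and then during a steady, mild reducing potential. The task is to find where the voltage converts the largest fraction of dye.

An off/on ratio is meaningful when the microscope samples the same volume with the same efficiency in both states. This condition fails in a switching liquid crystal. There, the field reorients the bulk material and changes its refractive index, so the focus shifts and distorts by an amount that depends on depth. Each spectrum must then be divided by a polarisation-insensitive band of the liquid crystal before depths are compared.

Here the light travels through water containing a trace of dye. Reducing so dilute a solute leaves the refractive index practically unchanged, and absorption is negligible in both states. Deeper positions may give weaker signals, but that loss is the same with the potential off and on. It cancels, and the ordinary ratio is the right measure.

Proceed as follows.

1. Fix the laser power, exposure time and pinhole. Choose a power at which successive spectra show no bleaching.

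2. At the first depth, record several spectra of the fully oxidised solution. Subtract the baseline and integrate the dye band to obtain S_off.

3. Apply the potential without moving the stage. Once the signal is steady, collect the same number of spectra and integrate over the same limits to obtain S_on.

4. Calculate the fraction converted as f = 1 − S_on/S_off. This holds because the band area is proportional to the concentration of oxidised dye.

5. Reoxidise the dye and confirm that the starting signal returns. Repeat the cycle at each remaining depth.

6. Estimate the uncertainty in f from repeated cycles, and plot f against position, remembering that each point averages over the focal volume.

Differences larger than the uncertainty can be read directly as differences in conversion. The depth with the highest f is where the voltage has reduced the greatest share of the dye, and no internal reference band is required to reach that conclusion.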